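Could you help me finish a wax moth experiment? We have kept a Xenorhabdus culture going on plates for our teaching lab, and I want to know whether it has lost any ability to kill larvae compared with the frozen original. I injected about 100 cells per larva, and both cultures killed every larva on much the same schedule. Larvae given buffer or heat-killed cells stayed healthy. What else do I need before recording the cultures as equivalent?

Survival curves can stop reflecting differences between strains once the dose is enough to overwhelm every host. Your plate culture could have weakened and still kill normally at 100 cells. The heat-killed control shows only that you can detect a complete loss.

Start by injecting the frozen original at about 100, 30, 10 and 3 cells to locate 90–95% mortality. Experience with this approach is narrow, so let your own larvae set the dose. Be cautious at the bottom of the series: a mean of m cells leaves a fraction exp(−m) uninfected, which is negligible at 10 but 5% at 3.

Next, compare the cultures side by side at your chosen dose and at triple it, with over 50 larvae per group. Plate both suspensions, since unequal counts could create a false difference. Keep scoring well after the time when your larvae normally die.

Apply a log-rank test at each dose, report timing and final survival, and repeat from independent cultures. A gap confined to the lower dose would suggest a small loss of virulence.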